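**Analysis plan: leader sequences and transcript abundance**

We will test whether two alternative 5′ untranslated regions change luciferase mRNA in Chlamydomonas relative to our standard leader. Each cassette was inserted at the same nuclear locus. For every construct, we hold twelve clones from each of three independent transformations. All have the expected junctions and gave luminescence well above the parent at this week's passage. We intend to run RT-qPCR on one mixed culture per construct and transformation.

**Sampling.** All twelve clones will enter each pool in equal cell numbers. Pooling can conceal mRNA differences when most transformants are silent, as often follows random integration, because the diluted transcript approaches assay background. Every clone here has just been shown to express, so that dilution is absent and there is no reason to choose only the brightest.

**Calculation.** We will assay DNase-treated RNA and define ΔCq as luciferase Cq minus reference gene Cq. Subtracting the standard leader's ΔCq gives ΔΔCq, and relative abundance is 2^(−ΔΔCq). Technical wells will be averaged, leaving three biological replicates per construct. Confidence intervals will be calculated on the Cq scale.

**Quality checks.** The performance of pooled RNA is not well established and differs among laboratories. We will therefore verify that our samples amplify well before the parental and no-reverse-transcriptase controls, and compare mRNA with luminescence from the same cultures.

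**Reporting.** Fold changes will describe average expression at this locus, and we will state that all clones expressed.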